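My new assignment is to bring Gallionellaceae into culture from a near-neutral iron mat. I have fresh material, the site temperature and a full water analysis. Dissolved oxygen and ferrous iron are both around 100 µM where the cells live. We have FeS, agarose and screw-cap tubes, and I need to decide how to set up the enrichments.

I should work backward from the spot the cells will occupy. In a semisolid tube, that is a band poor in both substrates, which would make sense for a population living below about 25 µM O2. In liquid, it is the floor, because cells settle with their rust. If the whole floor is FeS, they get hardly any oxygen.

So part of my floor must stay free of FeS. I will let 1–2 mL of 0.5% agarose medium set, then cast a small FeS plug on one side with the tube held at 45°, preserving a bare shelf. I will cover both with 4 mL of liquid copied from the site's major ions, pH and alkalinity, since a stock mineral recipe is likely to enrich less well.

Lowering headspace oxygen to the field level is tempting, but would probably starve the bottom. I will start with air and check the shelf in uninoculated tubes, using a microelectrode for O2 and colorimetry for Fe(II). The settling explanation is inferred from chemistry, so I will also run flat plugs and compare enrichment by qPCR.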